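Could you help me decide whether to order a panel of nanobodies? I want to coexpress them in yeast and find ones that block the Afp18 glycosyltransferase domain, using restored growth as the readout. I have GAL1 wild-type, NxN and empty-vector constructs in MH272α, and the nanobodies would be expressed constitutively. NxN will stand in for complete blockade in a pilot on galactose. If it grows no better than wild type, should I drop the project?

No, because that pilot would miss the condition you need. In MH272α, galactose stops yeast carrying either form of Afp18, so even a nanobody that mimicked the mutation perfectly would look useless. On glucose, the uninduced wild type already reduces growth and NxN grows. That gap is where to look for rescue.

Start with fresh transformants kept in selective glucose medium, each also carrying the empty nanobody plasmid. Set them to an A600 of 1.0, make fivefold dilutions, and spot 4 µL on both sugars with all three constructs on every plate. Read them after three to five days at 30 °C, confirming that the vector grows. Trust the matched densities for loading, and don't add extra wild-type cells to even out the glucose rows.

Next, compare wild-type and NxN protein after brief induction, since lower abundance could also explain better growth. With similar levels and a clear gap on glucose, order the panel and pick candidates that move wild-type growth toward that of NxN on glucose.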